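A hasty reader, seeing Chlamydia stall and induce its starvation genes in tryptophan-free medium, would assume that every consequence of starvation had been tested. Yet a gene that loses transcript downstream of its tryptophan codons under harsher treatment shows no such loss here, probably because the shortage is too mild. In general, a marker proves only that its own threshold has been crossed.

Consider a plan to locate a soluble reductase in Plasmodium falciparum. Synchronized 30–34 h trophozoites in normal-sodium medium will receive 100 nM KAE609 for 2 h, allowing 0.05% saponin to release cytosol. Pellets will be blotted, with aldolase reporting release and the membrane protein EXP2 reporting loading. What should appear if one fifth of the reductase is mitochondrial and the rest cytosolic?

One marker is again being asked to certify a whole treatment. If it responds more readily than the target, the control passes while the work remains unfinished. Here the drug corresponds to starvation, aldolase loss to gene induction, and reductase release to the more demanding response. Retention may therefore exceed one fifth, exaggerating the mitochondrial pool despite an empty aldolase lane.

The analogy cannot supply a dose. It is a particular fact, unexplained and resting on one enzyme, that release can be partial at 100 nM and complete at 1 µM, with mitochondrial and apicoplast signals surviving. Validate the saponin lot for drug-dependent aldolase release, then run vehicle, 100 nM and 1 µM for 2 h. If aldolase persists, check stage and saponin before increasing the drug. Read reductase/EXP2 at 1 µM relative to vehicle, and if retention is still falling, seek a plateau before quoting a fraction.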